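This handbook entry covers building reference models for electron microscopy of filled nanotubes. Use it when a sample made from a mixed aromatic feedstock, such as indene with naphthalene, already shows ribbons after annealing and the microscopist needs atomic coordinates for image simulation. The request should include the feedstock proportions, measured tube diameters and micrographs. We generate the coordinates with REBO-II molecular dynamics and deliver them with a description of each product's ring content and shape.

Simply heating the mixture with default parameters tends to leave it unfused, because hydrogen stays on the carbon. Stripping that hydrogen quickly creates another problem, since uncapped edges curl into cages or inner tubes. Aim for partial loss.

1. Set β in the C–H attraction to 1.54 Å⁻¹ in place of 1.4344. The resulting bond, about 3.8 eV, lies within the roughly 3.7–4.0 eV range that permits both fusion and edge capping. Never remove freed hydrogen, as the edges need to recapture it.

2. Verify any substitute edit by computing the C–H well depth from V(r) = (1 + Q/r)A·exp(−αr) − B·exp(−βr). The response is disproportionate, so a 20% cut in B overshoots to about 3.2 eV.

3. Start from a flexible, periodic (18,0) host with about 33 guest carbons per nanometer, the conditions these settings suit. Supply wall–guest carbon attraction through Lennard-Jones terms with ε = 0.00284 eV and σ = 3.4 Å.

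4. Ramp at 100 K/ps under NVT, with 0.1 fs steps and 0.01 ps damping. Spend 1 ns at 3000 K, then minimize. Hotter runs destabilize the host.

5. Run every β from 1.50 through 1.57, spaced by 0.01, for each feedstock. This step matters most, because a coarser grid can miss the window altogether.

6. Accept products that combine plentiful hexagons, a mean guest distance of about 0.6–0.8 Å from the best-fit plane, and a bound H/C ratio near 0.3. Cages can pass the first test alone. Increase β if hydrogen-rich pieces survive, and decrease it if bare edges roll up.

7. Investigate persistent failures with a run lacking hydrogen. Fused rings there identify C–H chemistry as the barrier.

8. Try several packings, whose influence is unknown, and rescan whenever diameter, loading, temperature or duration changes.

9. Label the coordinates as tuned to the observed product, without catalysts, so that nobody takes them as evidence of kinetics, mechanism or a preference for ribbons.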